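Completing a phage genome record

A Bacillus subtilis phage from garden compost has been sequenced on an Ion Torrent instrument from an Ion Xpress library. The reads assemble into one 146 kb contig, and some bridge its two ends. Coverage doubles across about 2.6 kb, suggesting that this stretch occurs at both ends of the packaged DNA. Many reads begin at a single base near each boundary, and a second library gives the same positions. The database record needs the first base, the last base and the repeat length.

Treat these positions as candidates. Read pile-ups mark the ends of sequenced fragments. If terminal DNA is underrepresented, the pile-up and coverage step move inward together, and a second library can repeat the error. With this preparation, one candidate can fall roughly 75 bp short even when the other is exact. That figure rests on little evidence and is neither a bound nor a correction.

Establish each end by run-off Sanger sequencing:

1. Design an outward-facing primer inside the repeat, 150–250 bp from each candidate.
2. Sequence virion DNA directly, reading well past both predictions.
3. Find where the signal roughly halves and an extra, untemplated A appears. One repeat copy ends there while the other continues.
4. Take the base before that A as the terminus, and recalculate the repeat length from both confirmed ends.

Until then, the record should call both positions approximate, state that either could lie roughly 75 bp further out, and give 2.6 kb as a likely minimum. Peak width and replicate agreement cannot supply an error margin.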